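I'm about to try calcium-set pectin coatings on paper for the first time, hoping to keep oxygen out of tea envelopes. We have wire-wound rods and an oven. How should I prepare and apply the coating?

I'd apply the pectin first, dry it, and set it with calcium in a separate pass, since calcium in the pot tends to give lumps that streak under a rod. Choose smooth, dense paper such as glassine, because the barrier depends on an unbroken surface film and porous paper soaks up the coating.

Sprinkle 5 g of low-methoxyl pectin into 94 g of deionised water at 60 to 70 °C with vigorous stirring, then add 1 g of sorbitol or glycerol. Sorbitol generally gives the better barrier and glycerol the better folding. Once it has dissolved, cool it, adjust to about pH 4.5 with dilute NaOH so that calcium binds well, and leave it overnight in the fridge to lose its bubbles. Bring it back to room temperature before coating.

Tape the paper to glass and draw down about 50 µm wet, which gives roughly 3 g/m² dry. Dry at 60 to 70 °C for five to ten minutes, keeping the edges held to limit curl. Apply two or three coats so that each covers the pinholes in the last. Then mist with 2% food-grade calcium chloride, wait a minute, rinse briefly to remove free salt, blot and dry again. Keep some sheets without calcium, as it mainly adds water resistance and they may block oxygen just as well.

Condition for 48 hours at 23 °C and 50% RH. Before measuring oxygen transmission, wipe dyed vegetable oil over a spare piece and look for spots on the back, which reveal pinholes. Try a folded piece too. Widespread spotting calls for a starch primer or another coat, while leaks along the crease call for more plasticiser.

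If pinhole-free sheets still pass too much oxygen, try the same moles of calcium as acetate or propionate, which avoid the pH drop that chloride causes and may crosslink better. The gain is uncertain, especially with the pH already adjusted, so compare with chloride sheets and check that no odour reaches the tea.

Pectin won't heat seal reliably or keep out water vapour, and its oxygen barrier fades at high humidity. For finished envelopes, plan on a food-contact, heat-sealable moisture barrier over it, facing the tea. If you only need short storage inside an overwrapped carton, adhesive at the seams may be enough.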